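A circular control plasmid in a yeast repair assay is there to cancel differences in DNA uptake. If it carries telomere repeats, however, it can fail in cells short of nuclear Pif1 helicase, probably because the repeats hinder its maintenance. Dividing by too few colonies exaggerates repair. A control must respond to the nuisance just as the measurement does.

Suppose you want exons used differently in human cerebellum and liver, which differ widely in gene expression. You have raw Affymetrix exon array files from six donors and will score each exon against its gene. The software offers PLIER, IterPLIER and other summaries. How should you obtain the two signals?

Match the parts first.

- Repair colonies correspond to the exon signal.
- Control colonies correspond to the gene signal.
- DNA uptake corresponds to overall expression, which should cancel.
- The oversensitive plasmid corresponds to IterPLIER, whose gene changes outrun PLIER's exon changes.

With that pairing, expression leaks through. Exons are falsely called skipped in the tissue where their gene is higher, and included where it is lower.

Yeast workers change plasmids, but you should choose the two estimates together. Apply RMA, with its background correction, quantile normalisation and median polish, to both exons and genes. Subtract gene from exon in each sample and compare tissues. Finally, confirm that the splicing index shows almost no correlation with gene fold change, and validate individual exons by RT-PCR.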